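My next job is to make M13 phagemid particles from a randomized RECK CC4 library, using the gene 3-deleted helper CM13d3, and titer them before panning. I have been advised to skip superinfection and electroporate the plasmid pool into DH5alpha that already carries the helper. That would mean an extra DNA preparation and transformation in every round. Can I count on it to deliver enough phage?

Yes, I can. For CC4 libraries, this route restores titers to the parent's level, roughly 10^10 to 10^11 colony-forming units per mL. Superinfecting F-positive cells with CM13d3 gives several logs less, so the extra work is justified. I should use the strain and resident helper together, because simply choosing an F-negative host may not be enough.

I will clone the library in TG1 without helper, purify the pool, and electroporate it into DH5alpha carrying CM13d3. The transformation needs the most care, since a high titer cannot bring back clones that never entered a cell. With N equally abundant clones, I need 3N transformants to keep about 95%.

After recovery, the cells will grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin. I will pellet them and titer the supernatant on TG1 with ampicillin selection. After each panning, I will recover the selected phagemids in TG1, purify their DNA, and electroporate it into the helper-carrying DH5alpha again.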